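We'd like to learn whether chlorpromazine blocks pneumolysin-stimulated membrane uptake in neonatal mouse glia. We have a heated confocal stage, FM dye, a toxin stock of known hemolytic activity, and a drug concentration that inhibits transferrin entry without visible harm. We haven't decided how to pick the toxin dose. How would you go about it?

Your dose has to suit cells carrying two membrane-active compounds at once. Titrating either alone can overestimate what cells will bear together, and damage in the inhibited group can then disguise the inhibition.

In glia, chlorpromazine blocks the response to a little pneumolysin, yet with more toxin it increases cytotoxicity and fails to block, possibly because injured cells admit dye in other ways. Choosing the largest dose that is sublytic alone could make a sensitive route look resistant.

So titrate with the drug present. Try 0.25, 0.5, 1 and 2 hemolytic units/ml, adjusting as needed because these units transfer poorly between cell types. At each, compare vehicle, chlorpromazine, toxin and both, recording uptake and the percentage of propidium iodide-positive cells over the same interval. Keep doses that measurably stimulate uptake with less than about 5% permeabilization and no increase from the drug. Wherever the combination adds damage, go lower before interpreting a failure to inhibit.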